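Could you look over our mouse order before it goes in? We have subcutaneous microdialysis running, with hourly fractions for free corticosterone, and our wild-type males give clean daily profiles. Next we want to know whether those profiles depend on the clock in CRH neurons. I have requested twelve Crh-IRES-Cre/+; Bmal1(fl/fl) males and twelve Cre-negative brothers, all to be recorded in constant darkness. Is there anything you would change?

I would change the knockout genotype to Crh(Cre/Cre); Bmal1(fl/fl). A single Cre copy leaves BMAL1 in paraventricular CRH neurons, so your dialysate would probably look normal simply because the clock was still there.

Use the Cre-positive floxed mice as breeders and intercross them. A quarter of their pups will have two copies, which you identify by testing for both the knock-in and wild-type Crh alleles. Keep the other littermates as controls.

Add a Crh(Cre/Cre); Bmal1(+/+) group to cover side effects of the knock-in. If that group is abnormal, the homozygous design is unsuitable.

Before implanting probes, co-stain CRH and BMAL1 in spare floxed mice of each Cre dose, 24 hours after intraventricular colchicine. Look for BMAL1 loss in CRH neurons, with neighboring cells and the suprachiasmatic nucleus spared. Findings differ between labs and the evidence is thin, so this tells you whether the requirement applies to your animals.

Then record in darkness as planned. Calculate each animal's daily peak-to-trough ratio, and assess clustering of peak times with a Rayleigh test.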